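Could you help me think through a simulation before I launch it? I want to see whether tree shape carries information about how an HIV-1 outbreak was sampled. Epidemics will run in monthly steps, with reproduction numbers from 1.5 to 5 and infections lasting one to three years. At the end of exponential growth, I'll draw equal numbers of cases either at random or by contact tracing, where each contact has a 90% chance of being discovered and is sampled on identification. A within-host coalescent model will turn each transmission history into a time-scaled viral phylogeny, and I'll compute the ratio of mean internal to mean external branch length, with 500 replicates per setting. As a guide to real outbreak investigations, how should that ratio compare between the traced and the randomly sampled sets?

An external branch runs from a sampled virus back to its most recent common ancestor with any other sample. When you draw a modest fraction of an exponentially growing epidemic at random, few cases are close transmission partners. Their lineages tend to meet early in the outbreak, giving long tips and relatively short internal branches.

Tracing with 90% discovery instead collects donors, recipients and people infected by the same source. Their lineages meet more recently, which shortens the tips, while the deeper branches connecting clusters become internal. Both changes raise the ratio. Within-host diversity pushes coalescence back before transmission and softens the contrast, but should not erase it.

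Real investigations take a month to a few months to find and sample contacts, so is immediate sampling misleading? That delay adds at most those months to a traced tip. With infections lasting one to three years, plus within-host coalescence time, even linked cases will often have tips of roughly a year or more, and random tips typically reach back years further. The delay would trim the traced ratio somewhat, but is too short to close that gap.

The internal-to-external ratio should therefore be higher on average in the traced sets, and that direction should carry over to real investigations. Individual replicates may overlap, and the gap will vary with growth rate and narrow as the sample approaches the whole outbreak.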